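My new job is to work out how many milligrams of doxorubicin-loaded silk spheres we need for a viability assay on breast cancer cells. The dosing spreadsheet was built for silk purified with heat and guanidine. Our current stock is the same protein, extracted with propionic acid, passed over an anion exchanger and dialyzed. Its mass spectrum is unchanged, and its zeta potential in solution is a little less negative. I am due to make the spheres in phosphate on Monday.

Before touching the spreadsheet, I must measure loading on spheres made from the current stock. The solution reading tempts me to add extra spheres, but charge rankings can flip during assembly. Without guanidine, acid-extracted silk can give spheres about twice as negative, carrying around 70% more doxorubicin. Even the old sphere mass could put too much drug in my wells. That estimate is preliminary, so I cannot use it as a correction factor.

I will mix one volume of silk with ten of 2 M potassium phosphate at pH 8, wash the spheres, and read their zeta potential in 10 mM NaCl. Then 1 mg goes into 1 ml of 25 µg/ml drug overnight. Loading is the fall in supernatant concentration times volume, divided by sphere mass. The mass per well is my target drug amount divided by that loading. Release needs its own measurement.

If we want our smaller, smooth particles back, I can precipitate the stock, redissolve it in guanidine thiocyanate and dialyze. I would then have to establish charge and loading afresh.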